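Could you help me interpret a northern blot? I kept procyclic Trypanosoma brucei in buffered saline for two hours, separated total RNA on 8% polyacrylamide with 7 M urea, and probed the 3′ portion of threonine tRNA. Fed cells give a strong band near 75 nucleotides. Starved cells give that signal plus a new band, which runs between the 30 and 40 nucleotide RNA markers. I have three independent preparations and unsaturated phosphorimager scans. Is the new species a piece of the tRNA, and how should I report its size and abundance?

Read the new band in the usual way, as a shorter RNA, most likely the 3′ half.

Band order becomes unreliable when two tRNA forms are almost the same length. On this type of gel, threonine tRNA from starved T. brucei that has lost its three-nucleotide CCA tail runs slightly above the intact molecule, so such neighbors have to be identified by their 3′ ends. Your band, however, lies between the 30 and 40 nucleotide markers. It is about half the length of the tRNA, and the small mobility effects that can swap two neighbors will not account for that gap. You do not need an end test to call it a fragment.

1. Measure how far each RNA marker migrated from the well, and plot the logarithm of its length against that distance.
2. Interpolate the size of the new band and report it as approximate. The 3′ half is expected at about 37 nucleotides.
3. Strip the membrane, check that the signal has gone, and reprobe for the 5′ portion. A 3′ half will not bind that probe, although a separate 5′ fragment may appear nearby.
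4. On the original scans, draw one box around the fragment and another around the entire full-size region. Subtract local background from each.
5. Calculate the fragment's share as fragment signal divided by the sum of fragment and full-size signals. Call this a share of hybridization signal, since short and long RNAs can differ in membrane retention and probe binding.
6. Repeat the calculation for all three preparations, and report the mean and spread for each condition. The fed samples, extracted in the same way, help you check for breakage during handling.

You can then describe the species as a starvation-associated 3′ fragment of threonine tRNA, with the size estimated from your ladder.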